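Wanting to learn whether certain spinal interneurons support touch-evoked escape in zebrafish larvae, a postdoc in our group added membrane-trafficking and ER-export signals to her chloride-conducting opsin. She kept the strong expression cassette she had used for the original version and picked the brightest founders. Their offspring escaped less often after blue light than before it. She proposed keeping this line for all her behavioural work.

The light effect does not yet justify keeping it. Improved trafficking means less expression is needed, and an excess can impair behaviour before illumination while still allowing further inhibition. She should first compare escapes in dark-reared carriers and opsin-negative siblings without activating light. If carriers are abnormal, she should exclude light leaks and use dimmer founders or a weaker cassette. The line to keep has a normal baseline and the lowest expression that silences adequately. This warning comes from one fly circuit, so its importance in fish must be measured.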